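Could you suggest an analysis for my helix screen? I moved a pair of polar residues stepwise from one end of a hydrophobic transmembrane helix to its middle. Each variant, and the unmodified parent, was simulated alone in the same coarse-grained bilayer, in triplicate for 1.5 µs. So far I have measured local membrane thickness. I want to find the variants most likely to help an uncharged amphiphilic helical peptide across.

First, count tail beads within 0.5 nm of the bilayer's central plane and 2.0 nm laterally of the helix. Favor variants whose mean falls furthest below the parent's, beyond replica error. Then break near ties with water, counted within 2.0 nm of that plane and 2.5 nm laterally. Tails come first because deeply buried polar residues help crossing by making the core sparser without wetting it, which thickness and hydration both underrate. Experience varies between groups, so compute crossing barriers for your finalists and your most hydrated variant.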